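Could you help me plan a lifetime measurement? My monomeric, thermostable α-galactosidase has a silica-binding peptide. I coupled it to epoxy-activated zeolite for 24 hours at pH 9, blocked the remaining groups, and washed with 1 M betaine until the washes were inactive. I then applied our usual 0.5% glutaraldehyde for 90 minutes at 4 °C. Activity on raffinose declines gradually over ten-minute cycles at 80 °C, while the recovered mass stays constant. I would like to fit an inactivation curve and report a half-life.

The epoxy groups on your support are the deciding detail. During a long alkaline incubation, they form covalent bonds with the protein, and your betaine washes will have removed molecules held only by the peptide.

A decline like yours needs more suspicion on bare zeolite. There, attachment is reversible unless glutaraldehyde ties the proteins into a network, which can require about 10% in a short, cold step. After 0.5%, escaping enzyme can be mistaken for dying enzyme. Yours was anchored before it met the glutaraldehyde, so keep your preparation and analyse inactivation as you intended.

1. Prepare at least three independent batches, and dispense equal masses of particles into the reaction tubes.
2. Choose a raffinose concentration and particle amount that keep product formation linear for ten minutes. Substrate exhaustion would hide early activity loss.
3. Include blocked support without enzyme as a blank, so that you can subtract any background signal at 80 °C.
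4. Run the cycles with identical heating, cooling, recovery and washing. Keep checking that you recover the solids.
5. Divide each blank-corrected rate by that batch's first rate, and plot the result against cumulative time at 80 °C.
6. Fit A(t) = A₀ × exp(−kt), where A is activity and k is the inactivation constant. Calculate the half-life as ln(2) ÷ k.
7. Inspect the residuals. If they curve systematically, report the observed time to half activity or use a justified two-phase model. Continue cycling past the halfway point if practical, to avoid extrapolating.
8. Report the mean and spread across batches, together with the pH, substrate concentration and cycle length.

Call the result an operational half-life, because it includes the effects of substrate and repeated temperature changes. Nothing you describe calls for a stronger glutaraldehyde treatment.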